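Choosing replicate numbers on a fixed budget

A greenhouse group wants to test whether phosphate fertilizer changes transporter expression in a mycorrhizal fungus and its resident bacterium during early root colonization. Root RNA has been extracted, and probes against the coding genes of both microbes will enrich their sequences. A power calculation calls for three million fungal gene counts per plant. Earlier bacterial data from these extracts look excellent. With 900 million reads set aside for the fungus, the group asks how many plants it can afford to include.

Gene counts arise after two losses: only some reads map to the target, and only some of those are countable coding reads. Bacterial data are a poor guide to the second loss. Capture may give about 90% coding reads for a bacterium yet leave a eukaryote from the same total RNA burdened with multimapping rRNA. Replicate numbers therefore depend heavily on library preparation.

1. Split each extract first. Capture the fungus from a poly(A)-selected library and the bacterium from a total RNA library. Share one total RNA library only if material is limiting. Transcripts without poly(A) tails are unsuited to selection.

2. Match the baits to the annotation used for counting, since unbaited transporters will largely vanish. Screen baits against microbial and plant rRNA, and exclude supposed coding genes that overlap rRNA from the counts. Screening may not stop the carryover, whose cause is unsettled.

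3. Calculate reads per plant as desired counts / (target-mapped fraction × coding fraction). Begin with coding fractions of 0.9 for bacteria, 0.45-0.55 for selected eukaryotic libraries, and 0.2-0.3 for unselected ones. Early colonization calls for the low ends. Assuming, for illustration, a target-mapped fraction of 0.5 with selection, each plant needs 3 million / (0.5 × 0.45), or about 13 million reads. Assuming 0.25 without it, each needs 3 million / (0.25 × 0.2), or 60 million. The budget covers about 67 plants or just 15, before allowing for duplicates.

4. Pilot the least colonized root, because these starting values rest on little evidence and results differ among laboratories. Map to plant, fungus and bacterium together, keeping multimappers so that repeated rRNA loci stay visible. Measure the target-mapped, coding, multimapping and rRNA fractions, then recalculate the plant number. If rRNA dominates an unselected library, consider rebuilding it with selection.

5. Subsample the final reads and confirm that gene detection levels off before testing weakly expressed transporters.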